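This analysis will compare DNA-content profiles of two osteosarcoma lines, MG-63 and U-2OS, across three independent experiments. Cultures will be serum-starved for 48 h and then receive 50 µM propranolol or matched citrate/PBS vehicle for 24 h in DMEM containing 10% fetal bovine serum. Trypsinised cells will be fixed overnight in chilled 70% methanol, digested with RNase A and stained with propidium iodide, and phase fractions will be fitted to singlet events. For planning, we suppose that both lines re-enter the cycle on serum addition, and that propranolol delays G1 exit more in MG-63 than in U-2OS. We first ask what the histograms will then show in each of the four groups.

Both vehicle groups should show a 2N G1 peak, a substantial S-phase shoulder and a 4N G2/M peak. Propranolol-treated MG-63 should show a clearly larger G1 fraction, with fewer cells in S and probably G2/M. Treated U-2OS should shift the same way, but less.

Starvation enriches cells in G0/G1, and 24 h of serum lets many begin or finish DNA replication, while delayed cells remain at 2N. Because the lines synchronise differently, we will compare each with its own vehicle and then compare the G1 increases across the three experiments.

Could propranolol simply be killing cells? To mimic this pattern, it would have to remove a large share of the cycling cells selectively. One day at 50 µM in 10% serum is more likely to slow growth, as extensive killing generally needs higher concentrations or longer exposure. Death on that scale should also be evident as detachment and sub-G1 material. We will therefore read G1 enrichment with reduced S phase as delayed G1 exit, stronger in MG-63.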